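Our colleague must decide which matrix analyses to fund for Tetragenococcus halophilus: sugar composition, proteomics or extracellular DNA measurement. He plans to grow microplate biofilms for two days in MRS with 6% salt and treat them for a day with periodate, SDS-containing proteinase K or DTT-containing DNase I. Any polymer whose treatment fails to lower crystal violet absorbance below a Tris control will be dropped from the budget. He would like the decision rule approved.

A budget drawn up this way would cancel the sugar and protein work without evidence that either polymer is missing. Under these conditions, periodate and proteinase K with SDS drive absorbance up, and only the DNase I preparation brings it down. The stain measures retained material and its dye uptake together, so the increases cannot exclude a polymer or demonstrate extra biofilm. A loosened layer might absorb more dye, or the reagents might cause artefacts, but these are only possible explanations.

He should first give every reagent a control containing its whole buffer. In particular, proteinase K belongs on the same plate as its enzyme-free SDS buffer. If blank-corrected absorbance is higher with the enzyme, the protease itself raises staining. Periodate raises staining even against its own buffer, so better controls will not rescue the original rule.

He should use DNase I to lower the signal, comparing it with Tris plus DTT. Approve a revised rule under which reduced staining supports funding the DNA work, while darker wells leave the sugar and protein analyses eligible.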